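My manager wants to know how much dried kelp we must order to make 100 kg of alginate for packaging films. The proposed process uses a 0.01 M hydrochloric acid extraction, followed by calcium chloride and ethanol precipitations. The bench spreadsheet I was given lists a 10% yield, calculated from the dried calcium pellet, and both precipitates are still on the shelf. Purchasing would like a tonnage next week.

The spreadsheet implies one tonne, but only if that pellet is all alginate. I doubt it, because very dilute acid frees fucoidan and leaves most alginate behind. A pellet can form anyway, with more fucose than mannuronic acid. My order could fall short severalfold, perhaps tenfold. That range is too uncertain to use as a safety factor, so I need our own composition data.

I will have both precipitates washed, dried, reweighed and hydrolysed beside an alginate standard. I need anion-exchange measurements of their sugars, along with ash. The alginate fraction will be 0.907 × the recovery-corrected sum of the mannuronic and guluronic acid mass fractions.

Then my fractional yield is precipitate mass × alginate fraction ÷ dry kelp mass, and the order is 100 kg divided by that yield, before purification losses. Alginate may also have slipped into the ethanol precipitate, but I can count that only if we intend to recover it.

If the yield is tiny, I will propose carbonate extraction after the acid step. Purchasing should wait for the sugar results.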